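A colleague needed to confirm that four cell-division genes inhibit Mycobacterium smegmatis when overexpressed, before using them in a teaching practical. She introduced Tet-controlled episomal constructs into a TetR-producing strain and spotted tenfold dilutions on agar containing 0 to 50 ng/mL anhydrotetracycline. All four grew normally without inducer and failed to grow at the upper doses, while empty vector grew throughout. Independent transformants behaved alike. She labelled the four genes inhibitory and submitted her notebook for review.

Her conclusion is sound. The weakness of an induction screen arises when a construct shows no effect. Anhydrotetracycline may leave some TetR repression in place, keeping the protein below the amount that inhibits growth. Such a gene needs to be transformed into cells without TetR, and its colony yield compared with empty vector, before anyone calls it negative.

This notebook contains no such construct. Every gene stopped growth on induction, so each evidently reached its threshold despite any repression that remained. A reproducible positive on induction is enough for the call, and a repressor-free transformation could not overturn it.

The ordinary controls cover the remaining concerns. Growth of the empty-vector strain shows that the inducer itself was tolerated, healthy uninduced spots show that viable cells were plated, and agreement between independent transformants argues against a peculiar clone.

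She should go ahead with the practical using these strains and plates. The handout should keep her word "inhibitory", since an empty spot does not reveal whether the cells were killed or arrested.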